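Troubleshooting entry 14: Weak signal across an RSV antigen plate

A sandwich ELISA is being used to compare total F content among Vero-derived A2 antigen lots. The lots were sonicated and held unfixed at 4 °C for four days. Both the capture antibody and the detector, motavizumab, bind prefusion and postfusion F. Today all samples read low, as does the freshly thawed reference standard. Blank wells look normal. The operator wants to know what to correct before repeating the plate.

Sonicated or days-old virus causes trouble when an assay depends on prefusion F. The protein refolds irreversibly, so a prefusion-specific antibody such as AM22 can fall to background while motavizumab continues to bind. That problem calls for a gentle, fresh harvest, used at once or promptly fixed.

Here both antibodies recognize either conformation, so refolding does not explain the weak signal. The fresh standard is also low, which points to a reagent or step shared by the whole plate. Follow routine ELISA troubleshooting.

1. Mix a little enzyme conjugate with substrate and confirm that color develops promptly.
2. Check antibody dilutions and expiry dates. If the conjugate is peroxidase, make sure its diluent contains no azide.
3. Confirm the coating buffer, plate type, incubation times and reader wavelength.
4. Run the standard alone on a newly coated plate with fresh reagents.

Once the standard curve recovers, retest the same lots and read total F from its linear range. Nothing in this result calls for a new harvest or fixation.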